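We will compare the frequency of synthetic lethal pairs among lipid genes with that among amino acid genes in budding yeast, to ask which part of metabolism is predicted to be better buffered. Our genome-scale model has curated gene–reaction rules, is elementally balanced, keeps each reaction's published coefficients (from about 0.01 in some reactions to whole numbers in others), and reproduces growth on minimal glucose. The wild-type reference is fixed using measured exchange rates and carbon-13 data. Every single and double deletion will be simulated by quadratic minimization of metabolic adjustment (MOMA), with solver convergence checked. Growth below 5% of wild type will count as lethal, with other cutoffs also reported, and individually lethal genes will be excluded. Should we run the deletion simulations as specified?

Curated gene rules should handle isozymes, the measured reference removes much of the arbitrariness in wild-type flux, and convergence checks cover numerical failure. That leaves me wondering what the distance being minimized actually weighs.

Quadratic MOMA sums squared flux changes, and the numerical size of a flux depends on how its reaction is written. If I multiply all of a reaction's coefficients by 0.01, the same chemistry needs a hundred times the flux, and the same physical adjustment costs ten thousand times as much. Elemental balance and maximal growth are unchanged, so neither check would notice. The published coefficients therefore act as weights in the objective as well as describing chemistry.

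Would that cancel between my two groups? I can't assume so. Fractional coefficients often occur in lumped lipid reactions, whereas amino acid reactions are mostly written per molecule. Some fractions may be true composition or just a metabolite's units, so the range alone doesn't prove distortion, but any differences in reaction scale could follow the very division I am comparing. Even on a common scale, small lipid fluxes are cheaper to reroute than larger amino acid fluxes.

A pair that blocks an essential product outright is lethal under any weighting. Where a bypass exists, though, MOMA may sacrifice growth to avoid an expensive adjustment. That could change both the lethal pairs and the single genes excluded from the denominator. Other cutoffs would only reclassify the same weighted solutions.

I would not run it as specified. I would first put reactions on a consistent molar basis, converting bounds and reference fluxes to match, and then run MOMA. I would also run the deletions by growth maximization, which is unaffected by reaction scaling, and call one group better buffered only if both methods agree.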